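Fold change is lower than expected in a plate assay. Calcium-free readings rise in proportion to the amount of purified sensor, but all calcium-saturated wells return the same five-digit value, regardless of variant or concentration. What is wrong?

The plate reader's detector is almost certainly saturated. Different variants and concentrations cannot all give an identical signal, so that number is the instrument's ceiling (often 65,535 or 99,999). The dim calcium-free wells remain in range while the bright ones are clipped, which makes the fold change too small.

Lower the gain until the brightest calcium-saturated well reads about 70 to 80% of the maximum, then reread both conditions at that same fixed setting. Turn off automatic gain, which can change between reads and distort the ratio. You can reuse the plate if it is fresh and still has wells in both states. To confirm the fix, run a twofold dilution series of saturated sensor and check that the blank-subtracted signal halves at each step, since detectors can become nonlinear below the ceiling.

If the wells still overflow at low gain, dilute the protein five- to tenfold, or reduce the excitation intensity or bandwidth. Keep the calcium-free wells at least several times above the buffer blank, and subtract that blank from both readings before dividing, because background also compresses fold change.

The clipped readings cannot be corrected afterward, so remeasure any variants ranked with them. When screening, set the parent sensor to about a third of full scale to leave room for brighter variants.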